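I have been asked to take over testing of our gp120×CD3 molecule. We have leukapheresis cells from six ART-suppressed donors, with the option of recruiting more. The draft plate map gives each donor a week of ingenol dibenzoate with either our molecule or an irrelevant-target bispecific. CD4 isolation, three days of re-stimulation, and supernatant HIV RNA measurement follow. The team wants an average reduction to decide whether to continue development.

What would I conclude if the two arms came out equal? Our molecule might have failed. But the ingenol is a PKC agonist and could have lowered the second response by itself, leaving little to remove. This map cannot tell me which happened. If half the donors cannot show an effect, the mean log reduction roughly halves, and we might abandon something useful.

So every donor also gets vehicle and agonist-only cultures. All four arms need replicates, antiretrovirals, and equal viable CD4 numbers at re-stimulation, with the bispecifics matched in concentration.

I will divide agonist-only RNA by vehicle RNA and flag drops beyond replicate scatter, writing the rule down before opening the active data. Control should resemble agonist alone and sit comfortably above the quantification limit. Then I can calculate 100 × (1 − active/control) from medians and run a rank test.

Flagged donors with no reduction will be reported as inconclusive. Evidence that flags predict non-response is lacking, so nobody gets excluded. The team will see pooled and grouped results, and I will request extra donors now.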